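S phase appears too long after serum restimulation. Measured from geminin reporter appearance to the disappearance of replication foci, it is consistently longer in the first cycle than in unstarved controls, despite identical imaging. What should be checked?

Check first whether DNA synthesis really begins when geminin appears. The reporter accumulates once APC/C-Cdh1 switches off, and after starvation this can precede detectable synthesis, adding a lag that the controls largely lack. Allow roughly an hour in MCF10A, though other lines may differ. If your excess is several hours, replication itself probably takes longer too.

The quickest test uses your existing movies. For 30 to 50 cells per condition, split the interval into geminin onset to first foci, and first foci to last foci. Then consider these causes, which can occur together:

1. If only the first part is longer, S phase itself is normal. Measure it from first to last foci and report the lag separately. Early foci are faint, so validate your calls with a 10-minute EdU pulse at the end of a movie, fixing immediately and matching cells to their tracks.
2. If the second part is longer, replication probably does take longer. Cells leaving quiescence can license fewer origins, making their first S phase more vulnerable to stress. Compare chromatin-bound MCM2 in pre-extracted cells at the G1/S boundary, and try a shorter starvation, such as 24 hours, to see whether the effect shrinks.
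3. Slow forks could also lengthen the second part. Measure them with DNA fibres, using 20 minutes each of CldU and IdU, and stain for gamma-H2AX. Rescue by added nucleosides would point to limited nucleotide supply.
4. If the difference depends on your thresholds, suspect scoring. Starvation can change reporter abundance, so identical imaging doesn't guarantee identical detection. Call geminin onset from the upturn of each trace, and score foci blind.

Follow the restimulated cells into their second cycle too. A return to control timing in the same dish argues against the medium or cumulative light damage and ties the effect to quiescence exit.

If the first foci are too faint to call, a PIP-degron reporter marks both ends of S phase. Alternatively, an EdU/BrdU double pulse avoids reporters, though in a synchronised culture you will need several time points because the usual formula assumes steady state.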